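A dropout assay is meant to tell you whether a carrier protein hands ubiquitin to a ligase: remove the carrier and see whether product disappears. With truncated HUWE1, though, even a carrier incapable of holding ubiquitin can support the reaction, and we don't know how. Removing something tests its presence and its chemistry together.

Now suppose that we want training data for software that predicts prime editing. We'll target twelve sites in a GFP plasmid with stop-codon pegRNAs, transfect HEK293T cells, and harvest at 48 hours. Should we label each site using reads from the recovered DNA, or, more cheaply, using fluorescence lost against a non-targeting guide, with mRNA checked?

The cheaper comparison is another dropout, and so it awards the chemistry whatever presence alone achieves. The editor at the gene is our carrier, and reverse transcription is our handover. We'd teach the software inflated efficiencies, and perhaps false site preferences if the background varies.

You see, a nickase directed to a reporter can lower its protein with no edit written and no change in mRNA. So choose the DNA. Deep-sequence each site and divide exact edits by all aligned reads. If you also report fluorescence, measure each site's background using our version of a dead carrier: the same pegRNA with H840A nickase lacking reverse transcriptase.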